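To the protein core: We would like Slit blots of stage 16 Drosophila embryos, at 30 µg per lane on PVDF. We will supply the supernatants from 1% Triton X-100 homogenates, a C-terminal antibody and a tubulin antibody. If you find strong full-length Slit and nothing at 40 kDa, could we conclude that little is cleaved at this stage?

Reply: You would be comparing two forms of a protein after a step that selects for solubility. A cleavage product can stay in the insoluble material while its precursor extracts well. Here, neither full-length Slit nor tubulin vouches for recovery of the C-terminal piece, so you might call a well-processed protein largely intact.

That blank position would not measure cleavage. Some labs see this fragment around 80 kDa in ordinary extracts, whereas elsewhere it seldom shows until collagenase treatment, and then runs around 40 kDa. Nobody knows why, so we should check both positions in your samples. Please add an N-terminal antibody, as a band near 150 kDa would indicate cleavage.

If both positions are empty, send the Triton pellets for hot SDS extraction, plus the medium from gently dissociated embryos. We would also incubate the washed cells with and without type VII collagenase, at about 1 mg/mL for 20 minutes at room temperature, and blot supernatants and pellets for signs of matrix retention. Until then, report only that no fragment was detected at either size under your extraction conditions, and that, with recovery untested, the extent of cleavage is unknown.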